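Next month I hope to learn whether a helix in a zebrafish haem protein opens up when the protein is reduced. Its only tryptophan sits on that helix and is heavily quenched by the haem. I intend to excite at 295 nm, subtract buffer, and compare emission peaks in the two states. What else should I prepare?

Prepare a tryptophan-free variant and scan it in both states at matched concentration, pH and settings. The BLUF domain of the light sensor AppA emits substantially near 345 nm without any tryptophan. Should your preparation do likewise, buffer subtraction would leave that light distorting your faint peak.

If the variant's emission is negligible, proceed normally. Otherwise, repurify both proteins. For persistent background, try 7-azatryptophan on the helix, exciting at 310 nm and detecting at 380 nm. Adopt that readout once labelled protein proves functional and unlabelled protein gives no band.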